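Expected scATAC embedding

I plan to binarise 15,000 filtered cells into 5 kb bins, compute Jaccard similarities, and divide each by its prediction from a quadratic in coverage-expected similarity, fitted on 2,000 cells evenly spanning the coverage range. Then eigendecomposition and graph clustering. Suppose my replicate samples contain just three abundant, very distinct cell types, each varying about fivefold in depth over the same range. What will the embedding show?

The obvious expectation is three well-separated groups, one per cell type. Raw Jaccard similarity rises with coverage, because deeper cells share more open bins by chance, but dividing by the predicted similarity removes most of that trend and leaves the differences in which bins are accessible.

This could be undone if the curve fitted on 2,000 cells misrepresented the other 13,000, leaving depth gradients or splitting a type into shallow and deep clusters. That would require too few points, extrapolation beyond the sampled depths, or a link between depth and cell type that made the fit absorb biology. Here, 2,000 cells supply about two million pairs to estimate three coefficients, which is ample even though the pairs are not independent. The subset spans the coverage range, so there is essentially no extrapolation. All three types are abundant and share the same depth range, so each will be represented along the curve. Fitting on all 15,000 cells would give practically the same correction.

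The obvious reading holds. You should see three distinct groups, separated mainly by the first two non-trivial eigenvectors, with replicates intermingled and shallow and deep cells together within each type. The shallowest cells may scatter a little more, but cell identity will dominate, and graph clustering at a suitably coarse resolution should recover the three types.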